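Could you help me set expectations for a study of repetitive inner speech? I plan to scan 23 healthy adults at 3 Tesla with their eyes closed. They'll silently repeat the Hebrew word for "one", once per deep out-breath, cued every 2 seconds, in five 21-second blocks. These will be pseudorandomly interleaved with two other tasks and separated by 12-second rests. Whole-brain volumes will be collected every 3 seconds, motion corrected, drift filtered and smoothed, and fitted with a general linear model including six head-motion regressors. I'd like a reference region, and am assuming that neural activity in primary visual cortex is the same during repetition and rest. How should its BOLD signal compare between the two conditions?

Equal neural activity gives equal BOLD signal only if the blood supply is otherwise comparable, so I need to ask what else differs between repetition and rest. Silent speech alone might barely alter breathing, but here each word accompanies a deep out-breath every 2 seconds. That is 30 deep breaths a minute, against roughly 12 to 16 ordinary ones at rest. Ventilation could easily double or more, lowering arterial CO2, constricting cerebral vessels and raising deoxyhaemoglobin.

Is 21 seconds long enough to matter? Ten or so such breaths could lower CO2 by roughly 3 to 8 mmHg. At roughly 0.2 to 0.3% BOLD change per mmHg in grey matter, I would expect a fall on the order of 1%, comparable to a real task effect. Visual cortex is well vascularized and responds strongly to CO2, with the eyes open or closed.

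Would the analysis cancel it? The change is locked to the task, so averaging preserves it, and a drift filter that passes the task will pass it too. Motion regressors may absorb some breathing-related movement, but they don't model blood gases. The response also lags by roughly 10 seconds and recovers slowly, so it will spill into the 12-second rests and following tasks. That will probably shrink the fitted difference and contaminate the baseline, without reliably cancelling it.

I therefore expect primary visual cortex to show lower BOLD signal during repetition than at rest, with a delayed trough, even if its neural activity is identical. This would be part of a widespread grey matter decrease that could be mistaken for deactivation, so I wouldn't use it as a null reference. I would uncouple the word from breathing or add a control with identical paced breaths and no word, record end-tidal CO2 for use as a lagged regressor, and lengthen the rests to roughly 45 to 60 seconds.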